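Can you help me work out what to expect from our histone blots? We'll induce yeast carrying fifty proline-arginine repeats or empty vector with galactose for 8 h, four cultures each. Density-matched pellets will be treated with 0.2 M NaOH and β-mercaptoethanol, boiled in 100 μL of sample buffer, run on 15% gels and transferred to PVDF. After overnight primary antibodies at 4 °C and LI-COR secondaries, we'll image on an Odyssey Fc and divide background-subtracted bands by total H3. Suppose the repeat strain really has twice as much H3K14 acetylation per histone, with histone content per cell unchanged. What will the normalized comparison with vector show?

Let's write each lane as acetyl signal divided by H3 signal, then divide repeat by vector. The antibodies' different affinities cancel because both strains meet the same reagents. What else differs? Proline-arginine repeats can slow growth and change cell size, so matched densities may give unequal cell numbers or extraction yields. But acetylated and total H3 come from the same lysate, so those differences cancel too.

That cancellation does require signal to scale with protein. Could saturation hide the change? We would need a doubling of epitope to give almost no extra signal. The Odyssey's wide range makes detector saturation unlikely, and although a heavily loaded membrane or limiting antibody could compress the ratio, flattening it entirely would take substantial overloading. A short dilution series would confirm the working range.

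We should also ask whether acetylation changes recognition by the total H3 antibody. That could matter for an epitope spanning K14, but the usual C-terminal antibodies bind far away.

So we should expect H3K14ac over total H3 to be about twice the vector value, or roughly 2 with vector set to 1, with some scatter among the four cultures and similar total H3 bands.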